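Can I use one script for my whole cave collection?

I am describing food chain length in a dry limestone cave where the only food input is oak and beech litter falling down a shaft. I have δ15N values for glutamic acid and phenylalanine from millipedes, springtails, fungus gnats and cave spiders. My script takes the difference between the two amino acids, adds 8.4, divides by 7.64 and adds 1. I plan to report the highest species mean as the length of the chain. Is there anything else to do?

Give the spiders their own line of code, because they may well set your maximum. Your script expects every consumer to add about 7.6‰ to that difference, but a spider apparently adds just 1.9‰ or so. Its step gets counted as a quarter of a level, leaving its position about 0.75 short.

With d as glutamic acid δ15N minus phenylalanine δ15N, use this for spiders only:

position = 2 + (d + 8.4 − 1.89) / 7.64

That takes out the spider's contribution, reads the remaining chain at the normal rate, and adds the spider back as a full level. Keep your existing line for the other animals. Don't be alarmed if litter feeders approach 3, since microbes add real steps.

The 1.89 is provisional, so give it a standard deviation of 1.39‰. You can check it by subtracting d of your lowest-level prey from d of the spiders, which gives a rough ceiling on their enrichment. If your spiders eat other spiders, even the revised chain length will be too short.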